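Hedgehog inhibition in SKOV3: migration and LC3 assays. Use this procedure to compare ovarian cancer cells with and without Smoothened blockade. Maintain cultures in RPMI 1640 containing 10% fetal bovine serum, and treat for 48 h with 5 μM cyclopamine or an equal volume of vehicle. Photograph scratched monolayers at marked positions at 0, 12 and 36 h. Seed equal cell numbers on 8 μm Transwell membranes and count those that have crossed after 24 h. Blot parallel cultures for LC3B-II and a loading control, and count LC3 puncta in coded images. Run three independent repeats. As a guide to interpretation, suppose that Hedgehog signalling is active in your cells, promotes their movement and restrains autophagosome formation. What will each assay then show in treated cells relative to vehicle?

Cyclopamine binds Smoothened and reduces downstream GLI-dependent transcription, so treatment should weaken movement and release the restraint on autophagosome formation. The scratch assay measures how quickly cells fill a gap, while the Transwell assay counts cells that move through pores. As autophagosomes form, cytosolic LC3-I is lipidated to LC3-II, which runs faster on a gel and concentrates on membranes visible as puncta.

In 10% serum, cell division also helps to close a scratch, and cyclopamine may slow division. This could enlarge the difference at 36 h, but it acts in the same direction as reduced movement and cannot reverse the expected result. It should contribute little at 12 h, which is well short of a doubling time, so that reading gives the cleaner estimate of migration.

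Expect the following in treated cultures relative to vehicle.

**Scratch assay.** Starting from comparable gaps at 0 h, treated monolayers will close more slowly. More of the original area will remain open at 12 h, and the difference will usually be clearer at 36 h.

**Transwell assay.** Fewer treated cells will have reached the underside of the membrane after 24 h.

**LC3B blot.** The LC3B-II band, at roughly 14 to 16 kDa, will be stronger relative to the loading control.

**LC3 imaging.** Treated cells will contain more puncta per cell, reflecting increased autophagosome formation.

The size of each change must be determined from the three repeats.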